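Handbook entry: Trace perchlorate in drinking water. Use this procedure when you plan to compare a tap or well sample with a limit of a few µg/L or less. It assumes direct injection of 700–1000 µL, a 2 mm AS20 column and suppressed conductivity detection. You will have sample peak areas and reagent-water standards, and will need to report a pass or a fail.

Analysts usually read straight from the calibration, but the sample matrix can lower results near 1 µg/L by 30–50%.

1. Run unspiked water, water spiked at the limit and an equal standard in triplicate at your usual volume, because losses differ between labs.
2. Calculate 100 × (spiked − unspiked response) / standard response, since precision alone hides bias.
3. Below 85%, inject less or use a barium/silver/hydrogen cartridge, then retest. Both reduce the matrix injected.
4. Accept borderline passes only with 85–115% recovery at a limit inside your calibrated range.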